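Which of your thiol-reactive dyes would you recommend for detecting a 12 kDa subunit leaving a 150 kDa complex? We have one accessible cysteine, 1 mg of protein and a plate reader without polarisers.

I'd use IANBD, whose brightness depends on its surroundings, so you can follow release without polarisers. Read it at about 480 nm excitation and 540 nm emission. It works best with a cysteine near the interface.

Your milligram is about 6.7 nmol of complex, so trial 100 µg first. Remove reducing agents, label with a tenfold dye excess at pH 7.5 for two hours at room temperature in the dark, then desalt. Compare intact and deliberately dissociated complex at 200 nM in black, nonbinding plates (3 µg per 100 µL well). The signal may rise or fall, because the free subunit can shelter the dye itself, so use the free labelled subunit in assay buffer as your reference for release.

If the signal barely changes, try badan, exciting near 390 nm. For a cysteine far from the interface, FRET is better, provided you can reassemble the complex. Use fluorescein maleimide, with an amine-reactive tetramethylrhodamine on the partner.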